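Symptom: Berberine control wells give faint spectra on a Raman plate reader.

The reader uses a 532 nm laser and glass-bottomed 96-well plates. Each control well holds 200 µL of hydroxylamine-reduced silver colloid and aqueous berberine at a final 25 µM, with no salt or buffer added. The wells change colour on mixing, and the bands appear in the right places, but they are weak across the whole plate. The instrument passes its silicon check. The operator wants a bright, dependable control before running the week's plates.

Most people first add more berberine, then make new colloid. Neither is likely to help, because the control is already overdosed. Berberine is the aggregating agent in these wells, and its concentration decides how well the aggregates enhance. The response is greatest around 1 µM, settles on a plateau several times lower at 10-100 µM, and is undetectable at 0.1 µM. This shape holds at 532, 785 and 1064 nm, so changing lasers will not remove it. Charge reversal by excess berberine is a possible but unproven explanation.

1. Lower the dose. Put 190 µL of fresh colloid in a clean well, mix in 10 µL of 20 µM berberine and read at once.
2. Confirm the setting with wells at 0.1, 1, 10 and 100 µM, then add closer points around the brightest. Do not substitute a monolayer calculation, whose answer ranges over roughly 0.2-5 µM depending on the assumed particle count.
3. Stagger the additions so that every well is read at the same age. Integrate 1242-1308 cm⁻¹, and treat differences of 5-10% as ordinary scatter.
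4. Take extinction spectra of matching wells. Favour the dose with the most intense band near 700 nm. Overloaded wells also change colour and can show this band, so judge its strength.
5. Overlay the normalised concentration curves of several Raman bands. Agreement makes a change in molecular orientation an unlikely explanation.
6. Use the chosen dose for every control and every batch comparison. Reject a colloid only after trying it with less analyte.
7. Give each unknown a second, diluted well, since the same intensity can occur above and below the optimum.

The 1 µM setting rests on limited evidence for berberine with one colloid recipe in water. Salt, other coatings or complex samples may move or abolish the maximum, so repeat step 2 whenever these change.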